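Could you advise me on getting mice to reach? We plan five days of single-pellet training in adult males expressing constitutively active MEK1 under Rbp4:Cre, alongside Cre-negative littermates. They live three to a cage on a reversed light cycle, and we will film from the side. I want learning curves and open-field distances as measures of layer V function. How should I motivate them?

Start with how your cells are chosen: a single label is standing in for their identity. Such labels are often shared with populations nobody examined when the rule was adopted. In brain slices, some markers used to call an oligodendrocyte mature also appear in younger cells that make no myelin, so their properties can be assigned to the wrong stage.

Your driver's extra population lies in the liver. Rbp4:Cre recombines there, and these mutants have enlarged livers, so you could mistake a bodily problem for a cortical one. They can also fall ill and die on ordinary mild food restriction, even at 90% of starting weight. Exactly why is unknown.

Offer sucrose pellets in the home cage for at least a week, then give two days of habituation and two of shaping. Withdraw chow from both genotypes for just 2-4 hours before a daily 5-minute session, trying two hours first. If any mouse looks unwell, stop and call the veterinarian. Describe any open-field deficit as possibly systemic, since it cannot alone establish layer V dysfunction.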